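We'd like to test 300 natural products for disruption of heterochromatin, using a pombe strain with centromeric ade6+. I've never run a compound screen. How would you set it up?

I'd screen for growth without adenine in 96-well plates, because toxicity then can't easily masquerade as lost silencing.

1. Pilot with DMSO, clr4Δ and a trichostatin A titration. If treated cells barely grow, add a trace of adenine to allow a few divisions.
2. Start from red colonies, as white ones are already derepressed. Wash and seed 150 µl of EMM at OD600 0.01.
3. Test 5 and 25 µM in duplicate, with DMSO at 1% or less and controls on every plate.
4. Run matching plates with adenine to measure toxicity, and read at 24, 48 and 72 hours at 30°C, subtracting starting absorbance.
5. Confirm hits by dose response and dg/dh RT-qPCR, since purines in extracts can feed the cells.

If nothing scores, try an efflux-deficient strain, such as bfr1Δ pmd1Δ.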